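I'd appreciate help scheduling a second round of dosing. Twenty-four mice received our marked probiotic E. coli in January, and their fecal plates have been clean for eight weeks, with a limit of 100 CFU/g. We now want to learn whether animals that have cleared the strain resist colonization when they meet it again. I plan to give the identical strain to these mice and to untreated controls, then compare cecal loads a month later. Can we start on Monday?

First test whether they have cleared it. After eight weeks of negative feces, gut contents could still hold thousands of CFU/g. You would then be studying current carriers and counting January's bacteria as new arrivals. How often this happens is poorly known, so measure it in your cohort.

1. Before dosing, randomly choose mice from across the cages, collect fresh pellets and necropsy them.
2. Empty the proximal small intestine, ileum, cecum and colon into separate preweighed tubes, avoiding carryover.
3. Weigh, homogenize, dilute and culture the contents on your fecal selection plates.
4. Compute CFU/g as colonies × dilution factor × suspension volume ÷ (plated volume × sample mass). The same calculation with one colony gives the detection limit.
5. Confirm that any colonies are your strain.

If you find carriers, you cannot describe the remaining mice as cleared. If you find none, proceed, stating the sites, limits and number examined. In either case, give the second dose a distinguishable marker, because a subset cannot certify every mouse, and plate all four segments for both markers at the end.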